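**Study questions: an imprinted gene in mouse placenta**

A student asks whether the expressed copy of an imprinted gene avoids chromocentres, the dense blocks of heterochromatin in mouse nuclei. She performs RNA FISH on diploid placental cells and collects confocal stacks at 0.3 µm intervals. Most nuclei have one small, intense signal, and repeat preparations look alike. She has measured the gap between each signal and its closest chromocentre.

**1. What can she conclude so far?**

She can say how far the RNA lies from chromocentres, but the allele's position is undetermined. RNA can build up away from its gene, and for some transcripts this may account for most single spots. Intensity and repeatability do not distinguish such a deposit from a transcription site. Evidence for displacement is narrow, and being noncoding does not predict it, so she must test her own transcript in placenta.

**2. How should she find out whether the signal marks the gene?**

She needs to see RNA and DNA in the same nuclei. First she hybridizes a biotinylated probe to undenatured cells with their 3D structure preserved, and develops it with tyramide, whose deposit withstands denaturation. She includes an RNase control and, ideally, a transcript known to remain at its locus. She then briefly permeabilizes again, denatures, and hybridizes a locus probe of another colour.

Using confocal stacks of nuclei with both alleles visible, she calculates d = √(Δx² + Δy² + Δz²) in micrometres, from each RNA centre to the nearest DNA centre. Three of her z-steps span 0.9 µm, suggesting a cutoff of about 1 µm, which the control transcript should meet. She reports the distribution of d and the fraction of spots within the cutoff. Nuclei with several spots are tallied separately. Signals at both loci suggest biallelic expression, while distant extras or beaded trails suggest released RNA.

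**3. What should she do with the outcome?**

If spots consistently adjoin a locus, she uses them to pick the active allele and measures from its DNA to the chromocentre. If many are remote, she drops this tag, since even the nearer allele may not be their source. No established correction rescues the old measurements. She can try a transcript from a tightly linked gene, provided it passes the same test and its imprinting is independently established in placenta.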